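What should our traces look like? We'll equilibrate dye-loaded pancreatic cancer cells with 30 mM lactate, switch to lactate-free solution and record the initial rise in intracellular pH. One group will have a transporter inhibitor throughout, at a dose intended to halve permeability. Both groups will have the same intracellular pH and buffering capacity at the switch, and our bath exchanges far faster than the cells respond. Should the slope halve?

Sluggish perfusion is the common concern, and your exchange speed disposes of it. Expecting flow to track the size of an opening is often risky too, because continued production can raise the pressure behind it. Over hours, lactate build-up can offset partial inhibition, while acidification can slow glycolysis independently.

That compensation needs the treated cells to develop a larger driving force. Yours will be equilibrated with the same lactate at the same intracellular pH, so they start with equal forces. With equal buffering, the initial slope is proportional to permeability.

So yes, expect half the slope if the dose does what you intend. Whether sustained output also falls differs between labs' lines, and would need its own check. For this measurement, proceed as planned and report the ratio of initial slopes as relative permeability.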